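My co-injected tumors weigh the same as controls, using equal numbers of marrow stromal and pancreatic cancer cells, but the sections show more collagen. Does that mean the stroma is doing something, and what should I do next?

Quite possibly, since stroma can remodel a tumor without changing its weight. The added cells may be making collagen themselves or prompting host fibroblasts to do it. Equal weights could even hide fewer cancer cells in more matrix.

Start with the blocks you already have. Stain all tumors in one batch with picrosirius red and quantify blind at three or so levels each, excluding capsule and necrosis and treating each mouse as one data point. Add CK19 for cancer cell area, alpha-SMA for activated fibroblasts and Ki67 for proliferation. If the collagen difference disappears, it was probably sampling or staining variation.

If it holds, repeat with a fixed cancer cell number and stromal to cancer ratios of 1:10, 1:3, 1:1 and 3:1, plus cancer cells alone, with eight to ten mice per group. One ratio can't rule out a growth effect, and fresh marrow stroma can suppress melanoma at 1:10 while doing little at 1:1. That isn't universal and may not apply to pancreatic tumors or cultured stroma, so check with the 1:10 group before calling growth unaffected. Use GFP or tdTomato donors, ideally with tolerant hosts, and take a few extra tumors around day 7, since added stroma often disappears early. Freeze a piece of each for a hydroxyproline assay.

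Labeled cells expressing Col1a1 would point to a direct contribution, while unlabeled producers would suggest a host response. If weight stays flat at every ratio, pursue the matrix effect as your result.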